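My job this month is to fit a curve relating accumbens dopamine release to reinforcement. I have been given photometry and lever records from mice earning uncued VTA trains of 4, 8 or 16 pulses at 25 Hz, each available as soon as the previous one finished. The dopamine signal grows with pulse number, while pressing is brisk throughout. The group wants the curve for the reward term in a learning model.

Before fitting anything, I need pressing measured with a 1 s pause enforced after train offset. The current rates may reflect only how quickly a mouse can work a lever. If I fit them, I could build a motor limit into the model and call it reward saturation. With the pause, weaker trains should lose responding while the strongest retains it.

I'll request a session per train, stepping through pauses of 0, 1, 3, 10 and 0 s for ten minutes apiece. I'll use square roots of the last five minutes' press counts and test whether the pause's effect depends on train length within animals. Photometry should come from those same blocks.

I can't assume one second suits our rig, since the evidence is slim and labs get different answers. Mouse pressing can sink by 3 s, yet rats can bridge 20 s. I'll pilot for a pause that spreads the rates out. I'll pilot 5–10 presses per reward too, remembering that ratios can flatten responding altogether and that their success involves frequencies in rats. Then I'll fit the curve and state which schedule it describes.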